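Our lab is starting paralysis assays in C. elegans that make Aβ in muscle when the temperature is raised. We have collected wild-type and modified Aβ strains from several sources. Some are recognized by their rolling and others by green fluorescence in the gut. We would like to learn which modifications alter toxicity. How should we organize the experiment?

Sort the strains by marker first, and give each group its own wild-type Aβ reference with that marker and the same smg-1(ts) background. A single shared control would mislead you because rol-6(su1006) animals are slower to paralyze than Pmtl-2::GFP animals with an equivalent transgene. Rolling test strains could look protected, while a rolling control could mask protection in green strains.

Transfer synchronized third-stage larvae from 16°C to 25°C. Pilot both groups, counting every two hours from 12 to 18 hours onward and starting early for green strains. Then do three or more runs, each with three populations totaling over 100 animals per genotype. Express each effect as the strain's time to half paralysis minus its own reference's time in that run.

Check total Aβ against loading on an immunoblot at roughly 24 hours, and confirm important effects with the other marker where you can. Evidence for the marker gap comes from one laboratory, so compare your two references to see its size, without treating that as a conversion factor.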